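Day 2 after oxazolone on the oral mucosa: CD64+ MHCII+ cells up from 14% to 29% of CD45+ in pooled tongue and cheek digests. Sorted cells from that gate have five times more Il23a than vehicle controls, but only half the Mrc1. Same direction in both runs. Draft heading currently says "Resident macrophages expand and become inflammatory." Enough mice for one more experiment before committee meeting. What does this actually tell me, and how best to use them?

My best bet is monocyte recruitment. Incoming monocytes gain CD64 and MHCII within this window and could raise Il23a while diluting Mrc1, without residents changing at all. Your gate may also include Langerin+ DCs, which in the tongue are CD64-high and can express Il23a. Resident activation remains possible, but percentages and bulk RNA can't establish origin or expansion. For now, write "Oxazolone increases the frequency and Il23a expression of CD64+ MHCII+ cells."

I'd use the mice for one day 2 comparison with vehicle, ideally five or six per group, analyzed individually with counting beads. Keep tongue and cheek separate if yields allow. Add Ly6C, CCR2, CD206 and FOLR2 or TIM4, plus EpCAM to gate the Langerin+ DCs separately. Exclude Ly6G+ and Siglec-F+ cells, and give 1 mg EdU intraperitoneally two hours before harvest. Longer pulses let labeled marrow cells arrive and mimic local division.

More Ly6C+ CCR2+ cells with stable FOLR2+ counts favors recruitment, whereas more FOLR2+ cells with increased EdU supports resident expansion. Sort both subsets and any EpCAM+ cells in your gate for Il23a and Mrc1 from an aliquot taken before EdU fixation, pooling if necessary. Higher Il23a within the FOLR2+ subset would support resident activation, while a signal mainly in EpCAM+ cells would point to DCs.

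Recruits lose Ly6C as they mature, so fate mapping is stronger if you already have labeled mice. Otherwise, say "resident-like" at committee. First, though, check your existing files for Ly6C, since you may already have part of the answer.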